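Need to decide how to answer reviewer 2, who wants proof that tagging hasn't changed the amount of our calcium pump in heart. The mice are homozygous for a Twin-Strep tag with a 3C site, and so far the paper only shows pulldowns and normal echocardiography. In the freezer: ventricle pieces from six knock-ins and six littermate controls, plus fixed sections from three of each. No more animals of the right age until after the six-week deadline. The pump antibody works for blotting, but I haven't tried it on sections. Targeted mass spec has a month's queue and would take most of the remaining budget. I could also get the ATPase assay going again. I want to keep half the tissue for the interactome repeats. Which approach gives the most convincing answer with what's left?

I'd run a quantitative western on all six knock-ins and six controls, with and without 3C cleavage. Even a small tag can sometimes smear a band and make normal levels look low.

1. Powder each piece under liquid nitrogen and reserve half. About 10 to 20 mg is plenty for blotting.
2. Use whole homogenate, since membrane preparations add variable recovery. Leave out SDS and cysteine-alkylating inhibitors, which inactivate 3C.
3. Pilot the digest until the pump's Strep-Tactin signal disappears, then split every homogenate into 3C and mock aliquots, incubated identically. Afterwards, add SDS and warm at 37 °C for 20 minutes, because boiling aggregates pumps.
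4. Find the linear range with pooled control, trying 1 to 10 µg.
5. Run duplicate gels with all four conditions interleaved, probe with the pump antibody and normalize to total protein. Check that 3C leaves the control signal unchanged.
6. Plot each mouse and report the knock-in to control ratio with its 95% confidence interval, which says more than a nonsignificant p value. Show both mock and cleaved ratios, and judge abundance from the cleaved one.

This should take about two weeks. Meanwhile, try the antibody on your sections. They show location better than amount, but identically stained and imaged sections give a cheap independent check. Add the ATPase assay only if the reviewer also questions function. Mass spec is the fallback if cleavage stays incomplete, or the tag disrupts the epitope and no other antibody works, so run the 3C pilot in week one and ask about a cancellable slot now.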